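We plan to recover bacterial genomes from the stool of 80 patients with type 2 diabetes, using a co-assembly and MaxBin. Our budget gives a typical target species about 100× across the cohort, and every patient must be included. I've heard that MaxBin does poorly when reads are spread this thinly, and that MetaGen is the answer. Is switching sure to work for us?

It is the better choice at your 1.25× per patient, though success in real stool is something to expect and verify. In simulations with a fixed read total, MaxBin deteriorates as samples get more numerous and shallower. MetaGen's multinomial mixture improves, and clearly wins around your depth. It does need species to vary differently across patients, and it only partly resolves strains.

Without your requirement to include everyone, I would try MaxBin on 10–20 contrasting patients at greater depth. As things stand, map each patient's reads separately to the co-assembly and give MetaGen the raw contig-by-patient counts. Let BIC select the number of bins, and don't merge patients' columns.

Different groups have had different outcomes, so test before ordering. Generate gut communities with realistic differences between people, and split 100× among 5, 10, 20, 40 and 80 samples under a few random seeds. Score both binners for precision, recall and adjusted Rand index. If MetaGen keeps its lead at 80, switch and sequence the whole cohort.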